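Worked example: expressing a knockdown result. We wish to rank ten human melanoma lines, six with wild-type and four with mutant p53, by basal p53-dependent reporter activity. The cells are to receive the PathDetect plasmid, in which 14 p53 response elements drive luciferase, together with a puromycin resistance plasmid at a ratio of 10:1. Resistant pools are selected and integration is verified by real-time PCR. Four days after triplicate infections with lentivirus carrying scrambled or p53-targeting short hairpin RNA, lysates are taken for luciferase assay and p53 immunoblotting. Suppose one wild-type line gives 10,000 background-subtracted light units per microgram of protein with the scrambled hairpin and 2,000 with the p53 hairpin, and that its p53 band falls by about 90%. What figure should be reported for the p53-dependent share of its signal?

The obvious calculation takes the signal lost on knockdown as the p53-dependent part. The loss is 10,000 − 2,000 = 8,000 light units per microgram, and 8,000 divided by 10,000 is 80%. Background has already been subtracted, both readings are normalised to protein, and the scrambled hairpin accounts for the general effects of infection.

Could the choice of response element undo this? p53 does not use all of its binding sequences equally in every cell type, so a synthetic reporter could read low in a line where p53 is busy at other targets. For that to be the problem here, this line would have to respond poorly to the element. Instead, it gives a clear signal that falls fivefold when p53 is depleted. Both readings also come from the same pool, with the same integrated reporter and cellular background, so the efficiency with which this line uses the element is common to both. The quantity sought is the share of this reporter's signal that depends on p53, and activity at other sequences does not enter that calculation.

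The immunoblot supports the reading, because a fall of about 90% in protein accompanies a fall of 80% in signal. The remaining p53 may drive some of the last 2,000 units, so the measured share is a slightly conservative estimate. It should not be scaled up for incomplete knockdown, since reporter output need not be proportional to p53 abundance.

The simple calculation holds. Report that 80% of the signal is p53-dependent, as measured by a knockdown of about 90%, and give the variation among the triplicate infections. The corresponding p53-dependent activity for this line is 8,000 light units per microgram of protein.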